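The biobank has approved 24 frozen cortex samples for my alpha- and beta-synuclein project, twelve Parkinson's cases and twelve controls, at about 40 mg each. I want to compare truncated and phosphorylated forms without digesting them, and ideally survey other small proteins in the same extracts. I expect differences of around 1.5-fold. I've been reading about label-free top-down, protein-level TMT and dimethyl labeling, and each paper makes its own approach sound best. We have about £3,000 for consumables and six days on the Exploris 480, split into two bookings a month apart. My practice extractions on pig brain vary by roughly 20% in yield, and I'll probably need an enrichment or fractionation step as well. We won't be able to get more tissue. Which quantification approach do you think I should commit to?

I would commit to label-free top-down, with 15N-labeled alpha-synuclein (and beta, if affordable) spiked in at homogenization. The spike corrects for losses during enrichment and for instrument drift, though not for incomplete release from tissue.

Both synucleins are lysine-rich, so incomplete TMT or dimethyl labeling would split scarce proteoforms across several masses. TMT also suffers ratio compression, which you can ill afford at 1.5-fold, and would only appeal if extensive fractionation made instrument time limiting. Dimethyl is cheap but better suited to paired comparisons. IodoTMT is out because neither protein has cysteine.

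Keep enrichment to one step, with protease and phosphatase inhibitors present from the start. Heat treatment enriches synucleins well, but a size-based method such as PEPPI better preserves your wider survey. Much of the phosphorylated and truncated alpha-synuclein in Parkinson's is insoluble, so keep the pellets and extract them with SDS or fresh, unheated 8 M urea, adding their own spike.

Prepare balanced batches and run six cases and six controls per booking in random order, with a pooled QC every six injections. Two fractions in duplicate make 96 injections, or four days at an hour each, leaving two for QC, blanks and identification runs. Quantify from MS1, include booking in your model, and also express each form as a proportion of that synuclein's total signal, which cancels much of the yield variation.

Assuming 30 to 40% biological variation, you have roughly 60 to 80% power for a 1.5-fold change before multiple-testing correction. Name a few primary proteoforms beforehand and treat the survey as exploratory.

Rehearse everything on 20 mg pig samples, aiming for normalized CVs below 15%. If sensitivity allows, use half of each human sample, powdered frozen, and reserve the rest for immunoenrichment or a pS129 immunoassay in case the phosphorylated forms prove too faint.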